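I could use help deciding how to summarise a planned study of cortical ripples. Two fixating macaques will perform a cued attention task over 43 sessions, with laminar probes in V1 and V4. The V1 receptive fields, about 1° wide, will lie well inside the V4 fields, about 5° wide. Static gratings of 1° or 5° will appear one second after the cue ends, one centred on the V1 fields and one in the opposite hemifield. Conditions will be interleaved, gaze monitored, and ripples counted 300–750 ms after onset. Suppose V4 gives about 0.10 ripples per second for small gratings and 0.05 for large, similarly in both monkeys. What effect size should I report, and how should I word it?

Centring the gratings on V1 fields raises the question of whether the small one could miss the V4 fields. Here the V1 fields lie well inside them, so the 1° grating also falls inside, while the 5° grating covers much of the field and perhaps some surround. Misalignment would require frequent misses, which this geometry and gaze monitoring make unlikely. Any surround recruitment is part of the effect of enlarging the stimulus.

Detection also deserves thought, because grating size changes gamma power and spiking, which can influence threshold crossings in the ripple band. Starting at 300 ms avoids the onset transient. With one detection criterion across the interleaved conditions, and events confirmed as brief, band-limited oscillations, there is no particular reason to attribute a twofold difference to the detector.

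The effect to report is a rate ratio of about 0.5 for large versus small gratings, together with the absolute difference of 0.05 ripples per second. In the 450 ms window, these rates mean roughly one ripple per 22 small-grating trials and one per 44 large-grating trials, so the confidence interval should come from a count model that accounts for sessions, with each monkey also shown separately. Suitable wording would be: "In V4, ripple rate 300–750 ms after onset was approximately halved for 5° compared with 1° gratings (0.05 versus 0.10 per second; rate ratio 0.5, 95% CI to be inserted), with similar effects in both monkeys. Gratings were centred on V1 receptive fields lying within the V4 fields."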